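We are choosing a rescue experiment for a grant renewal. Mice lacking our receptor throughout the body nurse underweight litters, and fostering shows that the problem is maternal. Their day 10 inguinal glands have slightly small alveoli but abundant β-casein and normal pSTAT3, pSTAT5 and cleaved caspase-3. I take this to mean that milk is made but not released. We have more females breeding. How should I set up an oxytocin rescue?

Most people would go straight to oxytocin versus saline and weigh the pups after nursing. That assumes the secretory tissue is intact, and you have examined only #4. Thoracic #3 glands can be severely involuted in a dam with normal #4 markers. Oxytocin cannot release milk from alveoli that are gone, so a failed rescue would tell you little. Run these steps first.

1. Give mutant and control dams equal foster litters. Track pup deaths and suckled teats daily.
2. On day 10, expose and photograph all five pairs before cutting any out.
3. Remove and weigh both #3 and #4 from every dam. This step matters most. Keep positions separate and retain tiny or unused glands. Add any other abnormal gland and its control counterpart.
4. Fix one side and snap-freeze the other, using the same sides throughout. If left and right differ, divide each gland between the two. Before freezing, trim muscle from #3 and take the lymph node out of #4.
5. Quantify alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both positions.
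6. Test genotype within each position, with one value per dam. For a regional claim, calculate #3 minus #4 for each dam and compare that difference between genotypes.

If either position has lost alveoli and shows higher pSTAT3, more cell death and lower pSTAT5, build the aim around that regression. Consult the suckling log, because abandonment can cause it as well as follow it. Examine that position in virgin and late-pregnant females to see whether it developed properly.

If both positions are normal, the oxytocin experiment is reasonable, with milk composition and maternal care as alternatives.

The regional pattern rests on little evidence and has no established mechanism. Your line may not show it, but one cohort will check that before you commit the grant.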